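Small-angle X-ray scattering measures repeating structures in tissue. After muscle is embedded in Technovit 9100 resin, it can still detect the filament lattice, though shrunken, yet find no collagen peaks. Nobody knows why. Preparation can thus be selective without looking unsuccessful.

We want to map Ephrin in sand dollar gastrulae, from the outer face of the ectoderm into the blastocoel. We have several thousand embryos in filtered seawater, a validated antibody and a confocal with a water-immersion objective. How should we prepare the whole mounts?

This map will also describe only what withstands processing, favouring whatever stays anchored. Sea urchins suggest how the parts might match.

| Part | Muscle | Embryo |
|---|---|---|
| Treatment | Embedding | Routine fixation |
| Retained | Lattice peaks | Stained cell bodies |
| At risk | Collagen peaks | Basal projections (cytonemes) |
| False reading | No collagen | No Ephrin beneath the ectoderm |

In sea urchins, methanol and formaldehyde in seawater or ordinary buffer lose the cytonemes bearing most Ephrin signal, although the ectoderm still stains. Twenty minutes in PEM fixative preserves them.

For sand dollars this is a suspicion, so split a batch. Fix half in seawater formaldehyde. Drain the rest and give them 20 minutes in at least 20 volumes of 4% formaldehyde in PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8). Stain both with phalloidin, and choose whichever retains long basal projections and an intact blastocoel.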